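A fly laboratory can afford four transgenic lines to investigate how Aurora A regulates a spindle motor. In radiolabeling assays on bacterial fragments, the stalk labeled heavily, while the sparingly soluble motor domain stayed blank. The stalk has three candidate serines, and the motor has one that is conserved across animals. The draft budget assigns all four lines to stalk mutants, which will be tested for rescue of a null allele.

**1. Do the data justify that allocation?**

They do not. Poor folding could have concealed the motor serine, and heavy stalk labeling does not measure importance.

**2. What should precede the injections?**

Assay a nested piece of about 120 residues surrounding that serine, with TPX2 and a kinase-dead control. If it is negative and poorly soluble, trim again. The odds of recovering a signal are unknown.

**3. What changes if it labels?**

Reserve lines for its alanine and glutamate substitutions. Confirm the residue and seek its phosphorylation in flies, since truncation can create artificial access.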